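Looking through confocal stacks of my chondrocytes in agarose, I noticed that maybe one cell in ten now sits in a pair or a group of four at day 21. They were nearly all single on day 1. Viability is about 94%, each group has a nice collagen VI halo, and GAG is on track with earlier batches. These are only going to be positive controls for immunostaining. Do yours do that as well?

I don't have cultures of my own, but yes, that's normal for chondrocytes in agarose. Some divide once or twice over three weeks, and because they can't migrate through the gel, the daughters stay together as pairs and fours. Starting from single cells on day 1 makes division the natural explanation, and one in ten is unremarkable.

The collagen VI halo is the pericellular matrix they build around themselves, much like a chondron in native cartilage. You may have seen clusters described as a feature of osteoarthritis, but small groups with 94% viability and the usual GAG give no reason for concern. I'd use them as they are and keep the protocol the same.

They should make good positive controls, and day 21 is a reasonable time to fix them. Use 4% paraformaldehyde for a few hours at room temperature or overnight at 4°C, ideally matching the fixation and processing of your test samples. Expect collagen VI tight around the cells, with collagen II and aggrecan usually strongest nearby and spreading further into the gel. If collagen staining looks weak, proteoglycan may be masking it, and hyaluronidase at about 2 mg/mL for 30 minutes at 37°C usually helps. Include a section without primary antibody to show the background.

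While you have a good batch, embed a few spare constructs and cut sections as needed, since antigens keep better in blocks than on stored slides. That gives you the same reference for every staining run.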